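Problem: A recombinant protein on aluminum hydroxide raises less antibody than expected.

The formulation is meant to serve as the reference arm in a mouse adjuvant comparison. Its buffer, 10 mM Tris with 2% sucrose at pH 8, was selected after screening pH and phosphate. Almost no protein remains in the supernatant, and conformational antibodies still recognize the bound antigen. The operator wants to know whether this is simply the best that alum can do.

Possible cause: The mixture contains too little salt. Alum can bind nearly all of an antigen in such a buffer and still immunize poorly, so a clean supernatant does not establish potency.

Check: Calculate ionic strength as I = ½Σcz², using each ion's concentration c and charge z after adding the adjuvant stock. This Tris supplies about 5 mM and sucrose supplies none, against a physiological value near 150 mM.

Remedy:

1. Reformulate to final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8.
2. Repeat the binding and epitope assays. Adsorption of 70–80% is no reason for rejection.
3. Keep mixing and holding times constant, and check that batches settle alike.
4. Immunize with three antigen doses spanning a hundredfold range at one aluminum dose, with antigen alone as a control. Keep the formulation that gives the best antibody response across doses.

Evidence for the salt effect is limited, and some proteins desorb or precipitate in saline. Run the old buffer alongside to confirm the diagnosis.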